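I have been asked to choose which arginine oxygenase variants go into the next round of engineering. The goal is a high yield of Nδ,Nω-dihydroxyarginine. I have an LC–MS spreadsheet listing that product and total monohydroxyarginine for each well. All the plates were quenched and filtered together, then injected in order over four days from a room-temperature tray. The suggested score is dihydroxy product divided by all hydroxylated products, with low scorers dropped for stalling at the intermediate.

I will recommend postponing the ranking until we have remeasured a few filtrates as they age. Dihydroxyarginine can revert to monohydroxyarginine with no enzyme present, so some of the supposed intermediate may be finished product that decayed in the queue. A good variant injected on day four could look stalled, and blank wells would give no warning.

I will rerun the parent and several variants, add an internal standard and inject right after filtration. The same wells get reinjected after hours, a day, four days and a week on that tray. I will follow the two monohydroxy isomers by separate, verified fragments and see whether either climbs as the dihydroxy signal drops.

I have no dependable decay rate to borrow, so I will fit D(t) = D₀exp(−kt) to my own measurements. The fraction lost during a wait t is 1 − exp(−kt). If that rivals the differences between variants, we should rescreen in staggered batches with one short, fixed delay. If it is negligible, queue time is no reason to reject the scores.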